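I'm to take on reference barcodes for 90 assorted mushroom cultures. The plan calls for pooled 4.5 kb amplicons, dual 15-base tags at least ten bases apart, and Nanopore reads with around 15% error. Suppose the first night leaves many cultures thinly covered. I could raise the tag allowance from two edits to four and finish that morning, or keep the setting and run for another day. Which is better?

Both raise the count, but one does it by lowering the standard for membership. Whatever gets in that way is, by construction, less certain to belong, and more votes needn't help if some describe a different object.

My extra voters could be other mushrooms, leaving me with deeper but less accurate barcodes. In noisy plant amplicons, that same relaxation can multiply consensus error about tenfold, to 2%, probably by mixing taxa. I can only suspect the same for fungi.

Still, I can't treat tag distance and consensus calling as protection, so I'll take the extra day. I'll require both tags at two edits, aiming for 100 filtered reads each, with 30 as my floor. For a few cultures I'll get independent references, compare both settings against them, and subsample the strict reads to learn what depth is enough.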